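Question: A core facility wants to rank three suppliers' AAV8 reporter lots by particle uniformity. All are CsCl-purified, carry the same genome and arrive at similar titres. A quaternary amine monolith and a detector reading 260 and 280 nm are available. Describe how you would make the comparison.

Model answer: The ranking will rest on one peak's share of the signal. Whenever different forms occupy one position, the expected form is credited with them all. On blots of edited malaria parasites, for instance, a probable fragment of tagged Cas9 can pass for a similarly sized tagged target.

Here, full capsids with externalized VP1 N-termini pass for normal ones. CsCl doesn't remove them, so a lot rich in these possibly weaker particles could rank first.

Magnesium controls their separation. They largely coelute without it, but form a late peak at 10 mM MgCl₂, while 2 mM is unverified for AAV8. I would dilute each lot in magnesium-free buffer, then elute to about 250 mM NaCl in 20 mM Tris at pH 9.0, 10 mM MgCl₂, 1% sucrose and 0.001% poloxamer 188. I would compare late-peak shares, titring genomes too, since that peak can include empty capsids.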